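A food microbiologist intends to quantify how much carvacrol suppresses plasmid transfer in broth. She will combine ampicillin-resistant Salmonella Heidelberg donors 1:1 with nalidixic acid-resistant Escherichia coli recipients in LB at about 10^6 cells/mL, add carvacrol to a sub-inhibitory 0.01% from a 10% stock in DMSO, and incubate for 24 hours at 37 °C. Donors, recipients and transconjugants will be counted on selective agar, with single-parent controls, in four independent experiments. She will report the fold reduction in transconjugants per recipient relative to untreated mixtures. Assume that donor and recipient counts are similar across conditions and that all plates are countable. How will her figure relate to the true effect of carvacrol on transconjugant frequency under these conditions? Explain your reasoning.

The treated mixtures receive DMSO as well as carvacrol, while the untreated mixtures receive neither, so the amount of solvent needs checking. Going from a 10% stock to 0.01% is a 1,000-fold dilution, leaving about 0.1% DMSO. DMSO can disturb membranes and slow the growth of enteric bacteria, but that generally takes concentrations of a few percent, tens of times higher. At 0.1% it is very unlikely to alter transfer appreciably compared with the ordinary scatter of mating assays. A solvent-matched control would be tidy, but should give essentially the same denominator.

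The other features support a direct reading. Similar donor and recipient counts mean that a reduction cannot be put down to having fewer parents available to mate. The single-parent controls check for resistant mutants that could pass as transconjugants, and four independent experiments with countable plates provide an estimate of precision.

Her fold reduction should therefore be a fair estimate, within experimental error, of the true effect of 0.01% carvacrol on transconjugants per recipient after 24 hours in LB.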